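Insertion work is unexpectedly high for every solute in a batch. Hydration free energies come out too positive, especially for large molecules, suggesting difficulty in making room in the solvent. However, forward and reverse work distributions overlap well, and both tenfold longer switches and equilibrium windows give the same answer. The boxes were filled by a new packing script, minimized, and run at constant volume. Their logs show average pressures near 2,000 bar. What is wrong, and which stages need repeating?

The boxes are almost certainly overfilled, and constant volume has locked in the excess density. Your switches are converged, but for water at 2,000 bar. That pressure adds roughly 20 kJ/mol per 100 cm³/mol of solute partial molar volume, which explains the size trend.

Confirm it by running one box at 1 bar, where it should expand by roughly 7 to 8 percent. Check whether the script miscalculates the box dimensions or adds a full box of water without allowing for the solute.

You can keep the parameters and packed coordinates, but everything after minimization needs repeating:

- Equilibrate each box at 1 bar for 0.5 to 1 ns, until the density levels off.
- Regenerate both end-state ensembles, preferably at constant pressure, because the old snapshots are all compressed.
- Rerun the switches in both directions and redo the analysis. Your original switch length should suffice.
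- Repeat any equilibrium windows you want as references. Separate vacuum legs remain valid.

Try one large solute before relaunching the batch, and don't rely on a pressure-volume correction for final numbers. Add a density and average-pressure check to the script's workflow, ignoring instantaneous swings of several hundred bar, which are normal.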